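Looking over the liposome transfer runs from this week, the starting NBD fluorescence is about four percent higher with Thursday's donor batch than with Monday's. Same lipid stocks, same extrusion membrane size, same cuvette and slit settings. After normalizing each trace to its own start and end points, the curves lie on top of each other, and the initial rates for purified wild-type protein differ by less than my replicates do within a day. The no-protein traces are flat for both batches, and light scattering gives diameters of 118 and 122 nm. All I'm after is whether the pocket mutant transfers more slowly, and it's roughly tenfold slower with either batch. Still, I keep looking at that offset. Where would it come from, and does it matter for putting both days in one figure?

It doesn't matter, and you can put both days in one figure. A four percent offset is ordinary variation between liposome batches, most likely from pipetting chloroform stocks or slightly different lipid recovery after hydration and extrusion. Lamp output and temperature can also shift NBD fluorescence that much between days. Your matching sizes, flat no-protein traces and reproducible wild-type rates show that the batches behave alike, and nothing this small could explain a tenfold difference.

Show representative normalized traces, with the individual initial rates beside them and a different symbol for each day. State in the legend that two independent donor preparations were used, since seeing the same defect with both strengthens the result.

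When making the figure, if the mutant hasn't plateaued by the end of a run, scale it to that day's wild-type plateau, because using its own last point would make it look faster than it is. There's no need to repeat anything for the offset.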